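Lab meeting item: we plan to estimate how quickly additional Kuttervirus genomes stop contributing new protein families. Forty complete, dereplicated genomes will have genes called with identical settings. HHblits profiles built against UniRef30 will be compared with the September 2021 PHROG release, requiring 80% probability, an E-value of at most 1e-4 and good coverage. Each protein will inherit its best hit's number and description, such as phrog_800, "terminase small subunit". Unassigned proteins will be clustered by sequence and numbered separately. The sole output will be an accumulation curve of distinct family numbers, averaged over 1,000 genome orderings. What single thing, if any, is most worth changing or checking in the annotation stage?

An accumulation curve requires related proteins to receive the same identifier consistently and new families to receive new ones. PHROGs were built from phage and prophage proteins grouped by remote homology, so tailed phages such as Kuttervirus are well within their intended scope. Identical gene calling limits artificial differences between genomes, and complete, dereplicated sequences avoid false absences and flattening caused by duplicates.

The age of the release could matter, because a fixed catalogue cannot recognize families it lacks and would eventually force a plateau if unmatched proteins were discarded. Here they are clustered and numbered separately, so novelty still raises the curve. Sequence clustering may split families more finely than profile comparison does, which could modestly lift the tail. Within one genus, however, most orthologues are similar enough for either method to group them.

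Transferred descriptions can be wrong or overly specific, and many unrelated families share the label "unknown function". That would undermine a count of functions, but this analysis counts numbers. Whether phrog_800 really is a terminase small subunit has no effect on the curve.

Best-hit assignment could also merge proteins that share only a domain, or scatter orthologues among related PHROGs. The modular tailspikes of Kuttervirus are the obvious candidates for merging, since conserved attachment regions are joined to different receptor-binding domains. The coverage requirement guards against such partial matches, and tailspikes account for only a handful of roughly two hundred genes per genome. Close orthologues will produce very similar profiles and should usually choose the same best hit. Finally, although 80% probability alone is somewhat permissive, the accompanying E-value cutoff leaves little room for chance matches.

None of these issues is likely to distort the curve materially at the level of protein families. The annotation stage can go ahead as planned.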